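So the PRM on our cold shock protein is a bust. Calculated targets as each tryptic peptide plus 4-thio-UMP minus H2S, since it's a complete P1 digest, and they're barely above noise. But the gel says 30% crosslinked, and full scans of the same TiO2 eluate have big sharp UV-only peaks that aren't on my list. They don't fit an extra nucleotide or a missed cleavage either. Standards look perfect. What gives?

Your PRM is probably aimed one phosphate too low, and those UV-only peaks are your crosslinks. Even after complete P1 digestion, the dominant H2S-loss adduct can carry two phosphates, adding 385.9916 Da instead of 306.0253. Check whether the peaks sit 79.966 Da above your targets (39.983 m/z at 2+, 26.655 at 3+).

Reinject with the ten strongest peaks on an inclusion list, using stepped HCD around 25, 30 and 35. Run an open search against your protein, allowing unshifted fragments, then subtract each peptide's mass from its precursor's neutral mass. Check the monoisotopic peak by eye. A phosphopeptide carrying the monophosphate also gives +385.9916, so look for fragments showing unphosphorylated serine, threonine and tyrosine, and check that the peaks survive lambda phosphatase, which largely spares nucleotides.

If that mass doesn't fit, I'd look for other nucleotide chemistry: +324.036 for your expected product plus water, +340.013 for intact 4-thio-UMP, or +337.997 for hydrogen loss. Next, look for +226.059 or +94.017, the nucleoside and base remnants. After TiO2, those suggest breakdown following enrichment, so try a gentler source and neutralise the eluate promptly. An additional 21.982 or 52.911 indicates sodium or iron and calls for better cleanup. Also allow oxidation and semitryptic ends, in case the peptide is what differs.

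If there is no peptide ladder, the peaks may be RNA photoproducts, which an irradiated RNA-only control will reveal. In that case, check the flow-throughs for your crosslink and try Glu-C or chymotrypsin.

Otherwise, rebuild the PRM from the observed m/z, charge, retention time and fragments. You can quantify a confirmed crosslink before its chemistry is settled.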